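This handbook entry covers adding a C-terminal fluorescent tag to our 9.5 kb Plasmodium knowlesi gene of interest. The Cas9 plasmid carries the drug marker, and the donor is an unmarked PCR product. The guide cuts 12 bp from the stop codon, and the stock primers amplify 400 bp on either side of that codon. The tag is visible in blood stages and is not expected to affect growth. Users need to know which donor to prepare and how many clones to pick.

A hasty plan would take the gene's length as a reason to expect few edited parasites and redesign the donor. What matters is the distance from the cut to each arm. When that reaches several kilobases, as in a whole-gene deletion, going from 400 to 800 bp arms can raise the edited fraction severalfold. Here both arms lie beside the cut, where extra length adds little. Use the stock primers and the single guide.

1. Check that the edit disrupts the guide's target, adding silent changes if necessary. This stops Cas9 from cutting the repaired locus.
2. Join the 400 bp arms to the tag one at a time with nested primers, which help to give a clean product. Verify the reading frame so that the tag will be translated.
3. Transfect and select for the Cas9 plasmid as usual. The donor needs no marker, because cut parasites generally die unless they repair from it.
4. Monitor the culture until it reaches 1% parasitaemia, allowing roughly two weeks. Do not judge editing by recovery speed, since parasites that escaped cutting also grow.
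5. Count the fluorescent fraction, p, in the recovered culture at a stage that expresses the gene. About three quarters is a reasonable expectation, but it has not been established across loci. A junction band cannot replace this count, because even rare integrants can produce one.
6. Pick at least ln(0.05)/ln(1 − p) clones, rounded up, to have a 95% chance of one positive. At p = 0.75 the minimum is three, and six will usually provide spares.
7. Test each clone for both junctions and loss of the untagged allele, because wild-type parasites commonly survive in the bulk culture.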